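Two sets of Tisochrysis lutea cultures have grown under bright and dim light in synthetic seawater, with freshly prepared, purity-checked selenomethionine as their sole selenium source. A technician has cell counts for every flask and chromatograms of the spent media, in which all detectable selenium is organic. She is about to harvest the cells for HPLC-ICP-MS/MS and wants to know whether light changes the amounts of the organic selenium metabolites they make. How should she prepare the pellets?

Most people would spin the cells down and wash them in cold isotonic saline. To see whether that is enough, consider where each peak comes from. Extraction collects material from three places:

measured amount = amount inside cells + amount in trapped medium + amount bound to surfaces.

The trapped amount starts as C × V, where C is the concentration in the medium and V is the volume left in the pellet. Each wash of volume W multiplies it by roughly V/(V + W). With 20 µL retained and 4 mL added, that is about a 200-fold dilution per wash.

The surface amount need not follow this rule. When marine algae are grown with selenite, some can stay bound through saline washes and be misread as intracellular. That situation calls for 25 mM phosphate in each of three centrifugal washes, which probably displaces selenite by competition, and for checking the result in cell extracts.

Here, however, the only selenium supplied was selenomethionine, and no selenite has appeared in the medium. There is no external selenite pool for phosphate to remove, so the ordinary preparation is appropriate.

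1. Prepare saline matching the medium's osmolality, about 0.6 M NaCl for full-strength seawater, and chill it.
2. Centrifuge a known culture volume at 4 °C, using a setting the cells tolerate, and remove the medium.
3. Resuspend gently in 4 mL of saline, spin again and discard the liquid. Do this three times in all.
4. Count a small portion of the last suspension to account for lost cells, and check that they look intact.
5. Freeze the final pellet at once in liquid nitrogen.
6. Extract all samples identically and quantify the metabolites against standards.

She can then divide each amount by the number of cells extracted and compare the two light treatments directly.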